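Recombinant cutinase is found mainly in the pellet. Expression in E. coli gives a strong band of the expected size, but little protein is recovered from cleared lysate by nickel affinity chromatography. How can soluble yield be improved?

The cutinase is most likely forming inclusion bodies, and the best first step is slower, cooler expression in a strain that supports disulfide formation. Most cutinases contain disulfides, which form poorly in ordinary BL21(DE3). Try SHuffle T7 Express, grown at 30 °C to an OD600 of about 0.6, cooled, and induced with 0.1 mM IPTG for 16 to 20 hours at 16 to 18 °C. Compare it with the current strain in 10 mL cultures at 0.02, 0.1 and 0.5 mM IPTG.

Check lysis alongside this, because unbroken cells also put protein in the pellet. Resuspend each gram of cells in 5 to 10 mL of 50 mM Tris, pH 8, with 300 mM NaCl, lysozyme and nuclease, then sonicate on ice. Run equivalent amounts of total lysate, supernatant, pellet and column flow-through on a gel. A pellet full of host proteins suggests poor lysis, while one dominated by cutinase indicates aggregation. Cutinase in the flow-through means binding also needs attention, so omit EDTA, lower imidazole to 10 mM or move the tag.

If it remains insoluble, confirm that the native signal peptide was removed from the construct, since it can cause aggregation. Next, try a cleavable SUMO or MBP fusion, checking that the enzyme stays soluble after cleavage. Periplasmic export with a PelB leader is a good alternative when disulfides are the obstacle. Assay the medium too, as cutinases often leak out, and rank conditions by p-nitrophenyl butyrate activity against an empty vector control, because soluble protein is not necessarily active.

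The fallback is refolding. Dissolve washed inclusion bodies in 8 M urea with 10 mM DTT, remove the DTT, and dilute slowly to below 0.1 mg/mL in cold pH 8 buffer containing 0.4 M arginine, 1 mM reduced glutathione and 0.1 mM oxidized glutathione. Dialyze before nickel purification. For a fungal cutinase, secretion from Pichia pastoris is often the better investment.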